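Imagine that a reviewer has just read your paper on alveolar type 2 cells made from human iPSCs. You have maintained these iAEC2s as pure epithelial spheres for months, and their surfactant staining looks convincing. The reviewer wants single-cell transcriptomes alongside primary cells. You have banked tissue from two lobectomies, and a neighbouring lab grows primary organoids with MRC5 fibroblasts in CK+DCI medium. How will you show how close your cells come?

These data arise when we dissociate organoids and count each cell's transcripts, so every profile records the cell's recent surroundings as well as its origin.

Now, you've been taught to make those surroundings identical. Primary cells need fibroblasts in this medium, so you'd give them to both. Yet a week with MRC5 costs iAEC2s SFTPC expression and turns a subset into KRT17-positive transitional cells. Your tidy design understates the resemblance. Leave the feeders out of your benchmark iAEC2s.

What about time? Start the primary organoids about twenty-one days before capture and the faster iAEC2s about seven days before. Both then reach similar confluence together, and the iAEC2s have less time to drift.

Feed both CK+DCI, include uncultured cells from your donors, and never sort on an SFTPC reporter. Then calculate Pearson correlations over roughly 3,000 variable genes, acknowledging that origin remains confounded with feeders and duration.

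This advice rests on narrow evidence. Check your own growth rates, and measure SFTPC and KRT17 after a week with and without fibroblasts.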